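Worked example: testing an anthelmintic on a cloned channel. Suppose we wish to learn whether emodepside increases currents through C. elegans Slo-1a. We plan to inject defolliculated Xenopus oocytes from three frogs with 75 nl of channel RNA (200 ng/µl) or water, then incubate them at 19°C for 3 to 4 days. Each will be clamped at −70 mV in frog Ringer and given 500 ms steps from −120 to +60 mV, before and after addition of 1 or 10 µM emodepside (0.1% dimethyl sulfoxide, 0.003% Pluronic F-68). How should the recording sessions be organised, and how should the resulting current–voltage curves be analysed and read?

Suppose the experiment reports little effect of an active drug, although water-injected oocytes were quiet and the clamp was stable. One step those checks cannot see is the changeover between oocytes. Emodepside is very lipophilic and can linger in membranes, tubing and the chamber, so a later baseline may already be partly activated. Water-injected cells lack the target and would not reveal this. Residue would have to cause substantial activation to conceal the response. That is plausible in a previously treated oocyte, but much less likely with a fresh cell and a cleaned rig.

A second possibility is that the channels never reach their activation range. Slo-1 depends on both calcium and voltage, and at resting oocyte calcium, even +60 mV may open few channels. However, a low baseline leaves ample room to detect an activator, so this matters chiefly if the drug also produces nothing. Stronger depolarisation or raised internal calcium would then be needed to establish expression before accepting a negative result.

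The design should answer the question. Each session should interleave RNA- and water-injected oocytes receiving vehicle, 1 µM or 10 µM drug, with every condition represented for each frog and recording day. Each oocyte should provide a stable baseline in dimethyl sulfoxide and Pluronic, then receive one treatment for a fixed period of several minutes, without relying on washout. Exposed lines and the chamber should be cleaned or replaced between cells, and baselines checked for upward drift through the day. Late-step current should be plotted against voltage, and each cell's after-minus-before curve compared with the vehicle and water groups, treating voltages as repeated measurements and accounting for frog. Ratios to near-zero baselines should be avoided. Additional current confined to drug-treated, RNA-injected cells, reversing near the potassium equilibrium potential (roughly −90 to −100 mV) where measurable, indicates Slo-1a activation. A linear current reversing near zero indicates leak.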